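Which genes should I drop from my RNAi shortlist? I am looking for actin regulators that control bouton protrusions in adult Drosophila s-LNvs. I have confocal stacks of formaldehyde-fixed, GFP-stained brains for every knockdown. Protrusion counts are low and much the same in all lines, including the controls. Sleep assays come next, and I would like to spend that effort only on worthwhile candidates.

Don't drop any yet. Fixation removes the abundant thin filopodia on these boutons while sparing the arbor's outline, so a real hit can resemble its control. Rebuild the ranking from freshly dissected, unfixed brains. Image their native fluorescence in saline, one at a time, within roughly 15 minutes of dissection and at a matched circadian time. Give knockdowns and controls the same temperature, reporter and copy number, as both temperature and membrane-targeted labels may alter remodelling. Count blind, divide filopodia by boutons for each brain, and choose your candidates from those values.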